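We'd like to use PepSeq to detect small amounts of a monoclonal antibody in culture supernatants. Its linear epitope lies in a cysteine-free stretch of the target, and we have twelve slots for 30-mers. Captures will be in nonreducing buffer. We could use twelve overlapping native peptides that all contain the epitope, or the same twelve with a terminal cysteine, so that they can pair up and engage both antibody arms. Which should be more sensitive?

The second design assumes that a change away from the binding site will do only the job intended for it. Yet enrichment measures how an entire construct fares through capture and recovery, so a sound argument about avidity needn't predict it. Here your intended booster would be present in every reporter. If it reduced capture, dilute supernatants could look negative, and you'd have no unmodified peptide to reveal why.

A reduction is what you should expect. In PepSeq, a lone cysteine tends to lower enrichment regardless of its distance from the epitope. That is an empirical pattern from few antibodies, and disulfide formation remains an unconfirmed explanation.

Choose the native peptides. Don't expect them to score alike, since other flanking differences can move Z severalfold either way, with no amino acid consistently favourable. Run all twelve in triplicate against dilutions of the antibody in culture medium, with buffer-only controls, and use the ones that stay clearly above background at the lowest concentrations.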